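A vial of sediment slurry dosed with mercuric chloride can go on respiring, I read today. Why the poison fails is unknown, but leftover labelled sugar keeps becoming carbon dioxide in storage, and gets credited to the experiment.

Likewise, a fragile drug metabolite can vanish during a long plasma workup, probably by turning into another expected metabolite, so the profile looks normal. Both analysts take a late measurement for a record of the moment of sampling. Now for my own job.

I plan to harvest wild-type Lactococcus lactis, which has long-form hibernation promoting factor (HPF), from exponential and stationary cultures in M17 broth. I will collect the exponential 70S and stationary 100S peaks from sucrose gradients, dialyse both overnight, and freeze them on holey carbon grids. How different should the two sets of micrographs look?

My fractions also get their names hours before I observe them, and anything still able to react can change meanwhile. The gradient is my sampling, dialysis is my storage, and unpaired ribosomes are my leftover sugar. The chemistry differs, though. Long HPF is itself a dimer, so a ribosome carrying it probably sediments at 70S and later catches a vacant partner. Expecting only monomers, I would dismiss real pairs as crowding.

In this species, dialysed exponential 70S material can be rich in true 100S dimers, so the two sets may look alike. I will screen both as dimer sources, hand-count dimers (D) and monomers (M), and report 2D/(2D+M) as the paired fraction on the grid, with no claim about the cell. I will check that pairs share a reproducible 30S–30S contact. For a dimer-free control, I need a strain lacking HPF.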